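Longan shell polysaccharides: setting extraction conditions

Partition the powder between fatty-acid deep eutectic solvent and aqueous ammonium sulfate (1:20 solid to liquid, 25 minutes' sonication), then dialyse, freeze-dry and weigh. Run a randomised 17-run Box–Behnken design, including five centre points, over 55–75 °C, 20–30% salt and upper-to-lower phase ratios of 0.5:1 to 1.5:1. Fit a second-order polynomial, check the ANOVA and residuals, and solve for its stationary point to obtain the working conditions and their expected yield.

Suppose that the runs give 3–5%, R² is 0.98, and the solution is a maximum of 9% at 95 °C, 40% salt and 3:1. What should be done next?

A Box–Behnken quadratic approximates the response within the region sampled. Seventeen runs are normal for three factors, and R² of 0.98 indicates a close fit to those runs, but it says nothing about conditions beyond them.

Here the tested limits are ±1 in coded units, while the stationary point lies at +3 for temperature, +3 for salt and +4 for phase ratio. The 9% yield, nearly double the best observed, comes from extending slight curvature far past the data. At those settings, phase behaviour may change, ammonium sulfate may salt out polysaccharide, and heat may degrade it. Neither the location nor the yield of that maximum can be trusted.

Instead, maximise the model within the tested ranges, which will give a boundary point, probably yielding around 5%, and confirm it with triplicate extractions. To seek more, step outward along the rising ridge, checking phase separation and carbohydrate content, until yield stops improving. Then centre a new design there and verify its optimum before adopting it.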